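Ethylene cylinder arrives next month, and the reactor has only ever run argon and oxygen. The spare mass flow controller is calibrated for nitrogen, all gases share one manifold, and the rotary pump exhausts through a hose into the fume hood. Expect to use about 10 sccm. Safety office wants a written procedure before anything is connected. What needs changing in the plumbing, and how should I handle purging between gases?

The main change is keeping ethylene and oxygen apart. Run a separate, leak-tested stainless line to the chamber, with an ethylene-rated regulator, flow restrictor, check valve and normally closed shutoff interlocked against oxygen and pump failure. Secure the cylinder in ventilated storage.

The controller should do if its seals are compatible. The thermal correction factor is about 0.6, so set roughly 17 for 10 sccm, confirming against the manual.

Secure the exhaust hose and add 2 L/min of nitrogen at the pump outlet, giving 0.5% ethylene against a 2.7% lower flammability limit. Confirm the pump and oil suit both gases.

Between gases and at shutdown, close the supply, evacuate the line, then fill with argon to a few mbar and pump to base three times. Include this before oxygen cleans, where it's easily forgotten.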